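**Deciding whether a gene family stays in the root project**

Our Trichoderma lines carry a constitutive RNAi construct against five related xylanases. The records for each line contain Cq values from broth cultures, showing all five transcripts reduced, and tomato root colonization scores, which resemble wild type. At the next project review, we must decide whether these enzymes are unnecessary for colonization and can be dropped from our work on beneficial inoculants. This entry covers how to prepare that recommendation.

Transcripts that are suppressed in broth can reach or exceed wild-type levels in a plant, even under a constitutive construct. Normal colonization therefore says little until you know which genes were silenced in roots.

1. **Follow wild type through colonization of tomato.** Pick early and established stages that cover every target's induction, because some genes switch on late.
2. **Put all independent candidates back on roots.** Include wild type and an empty-vector control, with at least three biological replicates, and harvest colonized tissue at those stages. The recommendation depends chiefly on this step. Root-extract medium is an unreliable substitute, and broth serves only for comparison and spotting growth defects.
3. **Assay each xylanase and its untargeted paralogs separately.** Relatives may rise when one member falls. Place primers outside the cloned fragments so that they cannot detect the construct's own RNA.
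4. **Normalize to stable, fungus-specific references.** The fungal share of root RNA varies. Subtract mean reference Cq from target Cq to get ΔCq, then subtract the ΔCq of wild type on roots at the same harvest to get ΔΔCq. With efficiencies near 100%, relative expression is 2^(−ΔΔCq).
5. **Reselect lines using each gene's root values.** A family average can conceal overexpression. Weigh abundance too, since a sharply induced transcript may remain scarce.
6. **Repeat the colonization test with expression measured alongside.** Assay total xylanase activity if feasible, because much of it can survive knockdown. Require independent lines to agree, since one may have an unrelated defect.
7. **Limit the recommendation to genes silenced in roots.** If the same members always escape, rebuild the construct or record their role as untested. Do not call the family dispensable.

This precaution rests on limited work in pathogenic fungi. Comparing your broth and root values will show whether our strain is affected.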